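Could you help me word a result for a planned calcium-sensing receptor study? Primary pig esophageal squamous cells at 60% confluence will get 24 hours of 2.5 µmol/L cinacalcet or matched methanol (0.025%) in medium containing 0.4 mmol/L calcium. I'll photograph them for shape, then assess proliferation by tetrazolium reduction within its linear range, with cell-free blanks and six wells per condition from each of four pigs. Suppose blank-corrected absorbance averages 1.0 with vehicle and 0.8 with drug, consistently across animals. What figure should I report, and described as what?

I start from what tetrazolium assays were built on: fairly uniform, dividing cell lines in which each cell reduces about the same amount of dye. Absorbance tracks cell number as long as treatment leaves that amount unchanged. Primary squamous cells are less uniform and can differentiate in response to calcium signals, so cinacalcet could shift reduction per cell. It would take a 20% average fall to explain the whole result. These are subconfluent cultures, matched by pig and calcium and treated for only a day, so I wouldn't expect extensive stratification or cornification to undermine the assay. A subtler metabolic contribution remains possible, which is a reason to name the measurement in the result.

I also wonder about cell death. Cinacalcet is a lipophilic amine that can be toxic at higher concentrations, but 2.5 µmol/L for 24 hours is below where I would expect substantial nonspecific killing. Losing a fifth of the cells would probably leave rounding, debris or detachment in the photographs. Without those signs, I wouldn't favour death as the explanation. The methanol is matched and far too dilute to matter.

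The arithmetic gives 0.8 divided by 1.0, or 80% of vehicle. That is an endpoint comparison which includes the cells already present at dosing, so it doesn't translate into a 20% slower division rate.

I would write: "Cinacalcet (2.5 µmol/L, 24 hours) decreased tetrazolium reduction, an index of viable cell mass, by 20% relative to vehicle (n = 4 pigs)." I would add a confidence interval calculated from the four within-pig ratios. The result is consistent with modestly reduced growth, while a specific claim about division rate would need cell counts over time or EdU labelling.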